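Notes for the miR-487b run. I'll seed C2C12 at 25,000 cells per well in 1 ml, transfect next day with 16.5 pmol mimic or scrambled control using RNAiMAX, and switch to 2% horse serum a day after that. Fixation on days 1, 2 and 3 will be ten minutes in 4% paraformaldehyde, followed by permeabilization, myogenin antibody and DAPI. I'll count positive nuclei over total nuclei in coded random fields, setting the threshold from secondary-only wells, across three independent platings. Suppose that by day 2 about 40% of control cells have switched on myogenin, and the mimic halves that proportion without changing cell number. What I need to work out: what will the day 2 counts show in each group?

The count will track the true proportion if cells that have switched on myogenin show nuclear staining above threshold. Myogenin accumulates in the nucleus, and ten minutes in paraformaldehyde followed by permeabilization is well suited to preserving and detecting it. Fusion does not upset the calculation, because both numerator and denominator are nuclei.

One possible concern is that transfection shifts myogenin into the cytoplasm, making expressing cells appear negative. To reduce a true 40% to 30%, it would have to push a quarter of positive nuclei below threshold. That is unlikely with about 16.5 nM RNA delivered by RNAiMAX three days earlier, before most myogenin was made and with a medium change in between. Both groups also receive the same reagent, so an equal proportional loss would preserve the twofold difference.

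The threshold is another consideration, since secondary-only wells do not capture nonspecific binding by the primary antibody. If 5% of negative nuclei were miscalled, the counts would become 43% and 24%, which still shows the effect clearly. With a good myogenin antibody, the contrast between positive and negative nuclei should keep this error small.

The day 2 counts should therefore show about 40% myogenin-positive nuclei with scrambled control and about 20% with the mimic, with similar total nuclei per field. For every 500 nuclei scored, that means roughly 200 positives against 100, with some variation between platings.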